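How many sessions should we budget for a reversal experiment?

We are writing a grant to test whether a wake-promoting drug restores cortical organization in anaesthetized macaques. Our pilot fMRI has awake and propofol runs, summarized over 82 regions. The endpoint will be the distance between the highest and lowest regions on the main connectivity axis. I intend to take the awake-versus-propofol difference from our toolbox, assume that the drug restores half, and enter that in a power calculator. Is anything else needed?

Best answer: Settle the kernel and density first, because your effect size depends on them. Your endpoint is principal gradient range, and with roughly 80 regions the standard normalized angle kernel at 10% density can miss anaesthetic contraction. You might then budget for unnecessary sessions or abandon a workable experiment. The reason may be that pruning removes informative weak connections while the kernel compresses the remaining differences.

Before looking at the pilot contrast, name your primary pipeline. I would use cosine similarity, 10% density and alpha 0.5. Then schedule normalized angle at 10%, 50% and 90% density, which BrainSpace calls sparsity 0.9, 0.5 and 0.1. Add cosine at 50% and 90%, without counting on extra gain. Skip the alpha sweep, which tends to change little.

Next, make sure no affinity graph is disconnected. Sparse cosine can fragment, pushing eigenvalues toward one, and λ/(1−λ) scaling then produces huge ranges that wreck your variance estimate. If you see this, use a higher density throughout.

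For each pipeline separately, compute every animal's awake-minus-propofol difference, then divide the mean by the standard deviation of those differences. Halve that for your assumed drug effect. Power on the primary pipeline and show all the others as a sensitivity table. Picking the smallest p-value would make the budget optimistic. This paired calculation counts animals, so use a mixed-model simulation to allocate repeat sessions.

Check that all pipelines agree on direction, and include a vehicle condition, where range should stay contracted. As secondary endpoints, list second-gradient range and dispersion (summed squared distance from the centroid over three gradients). Eigenmode-based hierarchical integration also deserves consideration, as it may follow arousal more closely than default range.

The case for cosine is modest, resting on few macaques and a single parcellation, so your sensitivity table is an important check.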